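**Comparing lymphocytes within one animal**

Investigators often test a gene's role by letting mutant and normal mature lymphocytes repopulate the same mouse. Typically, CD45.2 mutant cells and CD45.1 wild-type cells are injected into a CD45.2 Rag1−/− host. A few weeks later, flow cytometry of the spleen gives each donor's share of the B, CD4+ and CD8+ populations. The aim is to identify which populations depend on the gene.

Departure from the injected ratio is insufficient evidence. With no mutation present, CD45.1 CD8+ cells may end up two to ten times as numerous as CD45.2 cells, although B and CD4+ populations remain balanced. Support for this observation is still slender, so establish its size locally.

Always run a parallel, otherwise identical transfer using wild-type CD45.2 donors, preferably the mutant's littermates. For each animal and lineage, calculate log2[(CD45.2/CD45.1 recovered)/(CD45.2/CD45.1 injected)], then subtract the wild-type group's average from the mutant group's. Without that baseline, a selective CD8+ deficit cannot be assigned to the gene.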